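A cryo-electron microscopist would naturally take a faint diffraction signal from motors on a microtubule to mean that few are bound. But I read that the signal needs regular order too, so plentiful, wobbly motors look scarce. A readout with two requirements can't say which one failed.

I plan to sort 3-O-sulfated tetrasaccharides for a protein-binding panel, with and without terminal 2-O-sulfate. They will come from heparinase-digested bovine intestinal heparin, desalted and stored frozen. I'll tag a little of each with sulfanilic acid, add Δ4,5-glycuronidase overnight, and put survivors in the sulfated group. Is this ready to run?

My sorting also rests on a missing signal, which can hide real positives. A free 2-OH corresponds to binding, and being an acceptable substrate corresponds to order. Poor substrates would contaminate my sulfated group and blur any binding difference.

These tetrasaccharides do often resist glycuronidase without a 2-O-sulfate, probably partly because it favours neighbouring 6-O-sulfation, which is low in this heparin. So the plan needs changing.

I'll sort with Δ4,5 2-O-sulfatase instead, using 20 milliunits for 24 hours at room temperature, and look for a 79.96 Da loss with changed retention. A compound joins the sulfated group only if its untagged form also absorbs maximally about 2 nm below a free-2-OH reference, near 232 nm.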